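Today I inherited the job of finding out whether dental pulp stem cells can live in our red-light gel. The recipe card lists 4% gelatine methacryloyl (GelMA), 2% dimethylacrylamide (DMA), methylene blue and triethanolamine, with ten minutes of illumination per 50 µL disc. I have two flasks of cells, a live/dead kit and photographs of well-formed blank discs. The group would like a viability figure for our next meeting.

A quick bench cure and an immediate stain could overstate survival, because some injured cells die later. I might then blame those deaths on the finished material. Yet a solid disc can still contain most of its DMA unreacted, and warm rinses would make that monomer more toxic while it diffuses out.

So my priority is keeping the cells at about 4 °C through both curing and washing. I'll add fresh cells to ink cooled until just pipettable, cast into chilled moulds and illuminate in the cold room. Each disc will stay there for two ten-minute washes in 3 mL of cold medium. It goes to the incubator only after another medium change.

I need a blank to survive an hour at 37 °C, since cold setting can imitate curing. I'll also time the chilling identically and measure stiffness, which precooling raises in some GelMA recipes.

Support for this is thin and comes from fibroblasts, so I'll include cold-only and room-temperature controls. I'll report days 0, 1 and 7, allowing for a moderate early dip.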